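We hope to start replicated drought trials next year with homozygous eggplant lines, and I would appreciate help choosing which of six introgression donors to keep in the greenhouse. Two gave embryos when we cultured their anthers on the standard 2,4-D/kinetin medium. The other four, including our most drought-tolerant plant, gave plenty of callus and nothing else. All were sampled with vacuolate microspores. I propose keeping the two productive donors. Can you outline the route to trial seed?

Keep all six for another round. Your shortlist currently selects for performance on one culture medium and could cost you the best drought alleles. Donors that produce only callus there may produce direct embryos in about a month on another.

Leave the two productive donors on the standard recipe. For each of the others, compare it with an auxin-free medium made from half-strength MS plus vitamins (2.2 g/L), 1.5% sucrose, 2 mg/L zeatin riboside and 0.7% Gelrite. Use 45 staged anthers per medium, split among three dishes. Start with eight days of darkness at 35 °C, followed by 25 °C and a 16-hour photoperiod. Record callus and normal embryos separately. This alternative has been tried in very little material, so choose donors only after seeing your own counts.

Next, scale each donor according to its embryo yield, allowing for over half failing to become established plants. Move cotyledonary embryos to the MS recipe without zeatin riboside. Check ploidy, double the haploids, and confirm homozygosity at markers heterozygous in the donor. Self the confirmed plants for trial seed.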